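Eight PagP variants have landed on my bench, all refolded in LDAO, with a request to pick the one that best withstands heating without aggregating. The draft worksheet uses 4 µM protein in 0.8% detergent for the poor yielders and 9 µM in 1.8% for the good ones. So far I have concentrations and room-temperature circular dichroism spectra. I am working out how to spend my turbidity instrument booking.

A ranking taken straight from this worksheet could mistake good yield for heat resistance. Both recipes give about 8,600 detergent molecules per protein, yet the richer one may cloud later. Protection by detergent need not level off once micelles outnumber proteins, and it can exceed the penalty for having more protein.

I will therefore spend the first session on one plentiful variant. In one set of cuvettes, LDAO stays at 1.8% while protein spans 1.8 to 9 µM. In another, both rise together, from 2 µM in 0.4% to 16 µM in 3.2%. After checking folding and oligomers, I will follow 340 nm against matching blanks at several ramp rates and fit sigmoids.

The first set alone might persuade me that concentrated samples are always at a disadvantage, while the second could show the reverse. Little is known about how widely that reversal holds, so I cannot borrow a correction.

All eight variants will then share one well-folded condition with a complete transition, provisionally 5 µM, 1% LDAO and 1°C/min.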